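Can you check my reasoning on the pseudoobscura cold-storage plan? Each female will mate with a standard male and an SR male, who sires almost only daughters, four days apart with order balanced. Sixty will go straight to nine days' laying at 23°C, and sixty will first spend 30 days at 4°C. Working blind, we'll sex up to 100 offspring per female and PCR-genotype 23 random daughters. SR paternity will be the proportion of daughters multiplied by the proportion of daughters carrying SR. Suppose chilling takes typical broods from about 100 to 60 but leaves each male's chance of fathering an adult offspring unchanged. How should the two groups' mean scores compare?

Let's start with what the score counts. Multiplying daughters over offspring by SR daughters over daughters gives SR daughters over offspring. Since the SR male's daughters all inherit his X and he has almost no sons, that is essentially his paternity. If he sires half the brood, we get three quarters daughters, two thirds of them SR, and a score of one half.

Now, could smaller broods skew it? A random sample of daughters has the right expected SR fraction whatever the brood size, so the product stays unbiased. We lose only a little precision. At half paternity, the sampling standard deviation per female is roughly 0.079 with 100 offspring and 0.083 with 60, because genotyping just 23 daughters supplies much of the noise. Across sixty females, either contributes about 0.01 to the standard error of the mean, before real differences between females are added.

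Do we run out of daughters? A brood of 60 gives about 30 even with no SR paternity, and about 45 at half paternity, against the 23 we need. An occasional small brood will fall short, and we should then genotype all its daughters, since discarding it would favour daughter-rich, SR-sired broods.

So your reasoning holds. With each male's chance of fathering an adult unchanged, we expect the same mean score in both groups, apart from sampling noise, with marginally more scatter after chilling.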